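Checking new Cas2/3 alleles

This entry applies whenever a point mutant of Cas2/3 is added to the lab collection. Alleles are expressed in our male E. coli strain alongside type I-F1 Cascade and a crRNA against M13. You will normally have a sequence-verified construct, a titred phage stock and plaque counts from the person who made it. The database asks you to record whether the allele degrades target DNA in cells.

The usual check is plaque reduction, but Cascade alone can suppress M13, so inactive alleles can pass.

1. Include wild-type and Cascade-only strains, because they define the usable range.
2. Transform each strain separately with multicopy target (protospacer plus PAM) and non-target plasmids, because efficient plasmid interference requires Cas2/3.
3. Plate with inducer and full selection. Divide non-target by target colonies per microgram to correct for competence.
4. Credit only interference exceeding Cascade alone, because binding contributes here too.
5. Run three independent experiments to check that the controls separate beyond scatter.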